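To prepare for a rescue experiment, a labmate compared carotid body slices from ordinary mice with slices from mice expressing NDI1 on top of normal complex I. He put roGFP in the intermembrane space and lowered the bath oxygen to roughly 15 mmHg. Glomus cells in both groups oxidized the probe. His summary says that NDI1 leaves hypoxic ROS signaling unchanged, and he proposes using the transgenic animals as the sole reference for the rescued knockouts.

The conclusion needs a recording from the matrix, because that is where NDI1 points. Hypoxia ordinarily decreases ROS there. NDI1 can convert that decrease into an increase even when complex I works, apparently by leaking electrons as reduced ubiquinone backs up. The intermembrane space oxidizes either way. His proposed reference could thus share the very alteration he needs to detect.

He should repeat the comparison with matrix roGFP and no coexpressed GFP, retaining ordinary mice and adding knockouts with and without NDI1. For each continuously imaged cell, he should subtract baseline F400/F484 from its late hypoxic value, correcting both channels for background first. Recovery should follow reoxygenation, and 0.1 mM hydrogen peroxide should then oxidize the probe.

Positive changes restricted to NDI1 groups would show altered compartmentalization, without proving that ROS causes rescue. A hypoxic NADH rise that withstands 1 µM rotenone would indicate that NDI1 has taken over. Support for the reversal is still slender, so he should check its direction and spread in a few animals first.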